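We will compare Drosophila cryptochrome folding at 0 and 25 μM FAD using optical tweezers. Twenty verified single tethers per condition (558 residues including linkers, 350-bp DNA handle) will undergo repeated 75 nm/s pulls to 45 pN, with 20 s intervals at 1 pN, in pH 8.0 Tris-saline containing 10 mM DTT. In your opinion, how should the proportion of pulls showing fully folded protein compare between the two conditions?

The comparison depends on what can happen within each 20 s pause. At 25 μM, even a modest assumed association rate of 10⁵ per molar per second gives binding in roughly 0.4 s once a site forms, and one molecule cannot deplete the supply. Folding of this large chain is more likely to be limiting, which would cap the yield without removing FAD's advantage.

The residual force could oppose folding. Your chain has roughly 200 nm of contour length but extends only about 20 nm at 1 pN, costing a few kT spread over several folding steps in both conditions. Micromolar FAD should comfortably offset that for a tightly binding flavoprotein. Each pull takes several seconds, long enough to resolve the unfolding steps.

DTT can reduce free flavin, but that is slow compared with reoxidation in aerated buffer, so fresh solution shielded from blue light should retain ample oxidised FAD.

I expect a clearly higher proportion of fully folded pulls at 25 μM FAD, though short of 100%, with mostly partial folds and few or no complete ones without it. Score folding by total contour length released, and treat first pulls separately, since the protein may arrive carrying FAD.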